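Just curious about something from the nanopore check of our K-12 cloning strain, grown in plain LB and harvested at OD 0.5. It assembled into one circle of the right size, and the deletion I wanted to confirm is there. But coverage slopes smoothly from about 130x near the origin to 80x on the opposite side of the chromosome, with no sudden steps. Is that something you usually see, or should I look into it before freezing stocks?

Yes, that is normal, and you can go ahead and freeze your stocks. At OD 0.5 in LB, the cells are growing quickly and most are partway through copying their chromosome. Replication runs in both directions from oriC, so the culture holds more copies of DNA near the origin than near the terminus.

Your ratio of about 1.6 is unremarkable for a growing K-12 culture, and it can reach 2 or more in early exponential phase. A large duplication, or a deletion in part of the population, would give a step with defined edges. Even your lowest coverage of 80x is ample to confirm the deletion.

For the stocks, I would do the following:

1. Grow from the same colony or culture that you sequenced, with as few passages as possible, so the result applies to what you store.
2. Mix 500 µl of fresh late-log or overnight culture with 500 µl of sterile 50% glycerol in a cryovial.
3. Freeze at least two vials at minus 80 °C, keeping one as an untouched master. Scrape the working vial without thawing it.

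Keep the reads and assembly with the strain record. If you ever want flatter coverage, for example to estimate copy number, extract from a stationary overnight culture, in which most cells have finished replicating.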